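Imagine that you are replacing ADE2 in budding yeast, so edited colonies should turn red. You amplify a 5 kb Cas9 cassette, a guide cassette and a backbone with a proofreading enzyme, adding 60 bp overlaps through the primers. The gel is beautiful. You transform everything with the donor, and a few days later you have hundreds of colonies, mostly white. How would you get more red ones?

Start by asking what that gel told you. Could you distinguish 5,000 base pairs from 4,940? You could not, yet that difference is an entire overlap. Proofreading gets the bases right, but it does not promise that a long product is complete at its tips. Yeast can then close the backbone without Cas9 and grow happily, unedited.

So question the tips directly. Make primers about twenty bases long that sit at the very outside of each overlap, and try amplifying each fragment again after purifying and diluting it. Why not use the long primers you already own? They would write the missing ends back in.

Run a tube without template and, if you have one, a properly assembled plasmid. If that plasmid fails too, fix your assay. If only the fragment fails, make it afresh with a different polymerase and test again. Accept somewhat worse fidelity, and sequence any plasmid you keep.

This advice rests on little evidence, and the mechanism is unsettled. Your own check is whether red colonies become a larger share of the plate. Expect some white ones regardless.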